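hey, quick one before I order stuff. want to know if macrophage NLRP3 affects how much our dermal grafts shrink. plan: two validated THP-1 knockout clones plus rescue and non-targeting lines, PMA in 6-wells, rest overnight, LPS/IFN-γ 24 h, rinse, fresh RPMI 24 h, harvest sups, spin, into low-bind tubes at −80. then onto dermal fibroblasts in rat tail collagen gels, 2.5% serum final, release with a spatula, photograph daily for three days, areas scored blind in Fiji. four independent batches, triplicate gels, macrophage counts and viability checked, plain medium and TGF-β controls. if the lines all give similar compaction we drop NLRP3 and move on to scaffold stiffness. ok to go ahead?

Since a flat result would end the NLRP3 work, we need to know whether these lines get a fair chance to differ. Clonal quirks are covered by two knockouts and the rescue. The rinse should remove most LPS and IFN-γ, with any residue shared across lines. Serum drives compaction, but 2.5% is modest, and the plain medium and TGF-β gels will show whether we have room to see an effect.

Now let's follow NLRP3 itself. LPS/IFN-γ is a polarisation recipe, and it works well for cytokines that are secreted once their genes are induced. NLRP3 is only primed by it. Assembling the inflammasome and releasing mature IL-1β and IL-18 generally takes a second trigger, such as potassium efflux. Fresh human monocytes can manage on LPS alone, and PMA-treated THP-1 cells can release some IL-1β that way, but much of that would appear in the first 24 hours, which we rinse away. So what would be left to distinguish the lines between 24 and 48 hours? IL-1β and IL-18 are the products the knockouts should lack, and with the stimulus withdrawn there is little reason to expect a second burst. The late medium would mostly hold factors that keep being secreted regardless of NLRP3. All the lines could then compact the gels equally, with every control working, because the difference went out with the rinse. Triggering the cells afterwards would not tell us what that discarded medium does.

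We therefore need the first day's medium. Its drawback is that it still contains LPS and IFN-γ, which can act on fibroblasts directly. Every line gets the same dose, though, and we can measure that contribution separately.

I'd make two changes before ordering. First, save the 0–24 h supernatants and run them on gels beside the late ones, with LPS/IFN-γ medium incubated for 24 hours without cells as their control, all at 2.5% serum. Second, measure IL-1β and IL-18 in both collections. Drop NLRP3 only if media that clearly differ in those cytokines still give similar compaction.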